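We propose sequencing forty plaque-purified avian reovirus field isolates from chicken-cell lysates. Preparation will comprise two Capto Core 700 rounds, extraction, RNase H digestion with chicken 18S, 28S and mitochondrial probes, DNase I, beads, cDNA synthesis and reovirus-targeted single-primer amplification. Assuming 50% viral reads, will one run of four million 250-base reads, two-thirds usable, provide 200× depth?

**Review:** I checked where the 50% belongs, because a planning figure taken from richer material inflates the forecast for poorer material. Culture-adapted strains can reach it with resin and amplification alone, while field isolates typically manage 1–5%. Pools sized that way fall badly short.

Here, though, the RNase H step removes host rRNA before reverse transcription, and the isolates are plaque-purified. Those are the conditions under which 50% is reasonable for field isolates themselves. A 23,500-base genome then needs about 56,000 reads, so forty need roughly 2.3 million. That leaves room for uneven pooling. Book the single run and proceed as written.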